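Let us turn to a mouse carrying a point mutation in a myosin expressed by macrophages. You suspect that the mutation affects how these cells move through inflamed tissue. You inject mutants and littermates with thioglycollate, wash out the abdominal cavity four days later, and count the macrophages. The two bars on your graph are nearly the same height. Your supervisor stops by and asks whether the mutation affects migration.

A quick "no" would mistake a population's size for its movement. Halve the flow into a room and halve each occupant's rate of leaving, and the crowd settles at the same size. Slow macrophages may do likewise. We have no proof of that explanation or of how often it applies, so you must do two things: force an exit, and watch cells cross a membrane.

Begin by confirming that your lipopolysaccharide, or LPS, clearly depletes wild-type lavage counts. Otherwise, nothing that follows from it is interpretable. Then give fresh mice 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomly assign each genotype to 1.25 µg of LPS in 250 µL, or PBS, by the same route. Wait four hours, lavage, and count total live F4/80-positive macrophages, leaving out eosinophils.

Within each genotype, the LPS geometric mean divided by the PBS geometric mean is retention. Mutant retention over wild-type retention is Q, and a Q above 1 suggests trouble leaving. Obtain its interval by regressing log counts on genotype, treatment, and their interaction, then exponentiating the interaction. For 80% power, each arm takes roughly 32s²/(ln Q)² animals, with s being your pilot's natural-log standard deviation.

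Now do the transwell, however those counts turned out. Use LPS-free macrophages from around six mice per genotype, seeding 100,000 above 5 µm pores in serum-free medium containing 0.5% BSA. Offer either no attractant or 10 ng/mL MCP-1, and count the underside after 18 hours. Compare genotypes within each condition, because fold changes can erase general slowness.

If Q's interval excludes 1 and the transwell concurs, migration is altered. "Normal" requires both assays' intervals to fit predefined equivalence margins. Other outcomes are inconclusive or specific to one assay. Remember that missing cells may have stuck or died, so investigate disagreement by checking viability or tracing labeled cells to draining nodes.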